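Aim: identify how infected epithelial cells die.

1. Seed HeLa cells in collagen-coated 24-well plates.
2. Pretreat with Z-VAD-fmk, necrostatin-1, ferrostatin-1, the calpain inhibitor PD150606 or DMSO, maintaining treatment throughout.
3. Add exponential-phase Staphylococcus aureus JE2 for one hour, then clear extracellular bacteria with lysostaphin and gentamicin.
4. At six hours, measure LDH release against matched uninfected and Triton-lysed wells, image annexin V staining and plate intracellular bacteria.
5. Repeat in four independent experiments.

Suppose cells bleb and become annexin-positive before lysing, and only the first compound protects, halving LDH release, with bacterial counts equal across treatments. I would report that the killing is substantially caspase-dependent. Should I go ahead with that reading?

Over these six hours, JE2 is taken up, escapes its vacuole and begins secreting toxins and proteases inside a cell already loaded with inhibitor. Z-VAD-fmk therefore meets bacterial enzymes as well as host ones. Its reactive fluoromethyl ketone can inactivate cysteine proteases other than caspases, including cathepsins released from damaged lysosomes. S. aureus also secretes staphopain A, a papain-like cysteine protease that can contribute to killing from within. Inhibition of that enzyme is uncertain but chemically plausible, and either route could halve LDH release without caspases being responsible.

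The imaging does not settle this. Blebbing and annexin staining before lysis fit apoptosis, but calcium entry through damaged membranes can produce both. The failure of PD150606 weighs against calpain, assuming the compound was active, but it is not a general inhibitor of papain-like enzymes and leaves cathepsins and staphopain untested. Necrostatin-1 and ferrostatin-1 say nothing about those targets either.

Reduced uptake or bacterial growth is a weaker explanation, given the equal counts. Those counts are imperfect because antibiotics reach bacteria in lysed cells, but they give no sign of a smaller infection. They cannot show whether a secreted enzyme still works. Matched uninfected and Triton-lysed wells reasonably cover compound toxicity and differences in releasable LDH, while lysostaphin and gentamicin limit continued attack from outside.

There is thus a real risk of crediting caspases with another protease's work, although they may well contribute. The protection itself is convincing, so report the lysis at six hours as Z-VAD-sensitive, and add one test before calling it caspase-dependent: repeat the infection in HeLa cells lacking caspases 3 and 7, with and without Z-VAD-fmk. Comparable protection from the knockout, with little further benefit from the drug, would support the proposed reading. Continued protection by the drug in otherwise susceptible knockout cells would point to another target, whether a different caspase, a cathepsin or a bacterial protease.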